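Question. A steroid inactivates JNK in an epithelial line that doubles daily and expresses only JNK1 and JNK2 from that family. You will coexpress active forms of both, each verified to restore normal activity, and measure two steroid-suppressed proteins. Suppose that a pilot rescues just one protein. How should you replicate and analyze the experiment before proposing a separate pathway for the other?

Model answer. Partial rescue after inhibition of a family can mislead, because an unrestored member may control the output that stays low. With JNK1 alone, a JNK2 target could be wrongly placed outside the pathway. Here, however, every expressed member is restored, leaving no inhibited relative to account for the failure.

Ordinary replication is therefore appropriate. Run independent cultures on at least three days, crossing steroid or vehicle with constructs or empty vector. For each protein, estimate how much the constructs reduce the steroid's effect, with a confidence interval. If the first is consistently rescued and the interval for the second excludes meaningful rescue, favor a separate pathway.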